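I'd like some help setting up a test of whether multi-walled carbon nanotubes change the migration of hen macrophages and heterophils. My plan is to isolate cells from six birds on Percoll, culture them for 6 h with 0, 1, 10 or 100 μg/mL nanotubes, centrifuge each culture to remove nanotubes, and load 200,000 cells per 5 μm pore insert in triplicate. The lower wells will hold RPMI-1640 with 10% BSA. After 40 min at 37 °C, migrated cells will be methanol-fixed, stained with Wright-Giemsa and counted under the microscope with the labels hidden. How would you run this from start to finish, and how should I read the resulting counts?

Run it as a comparison within each bird, and read the counts against that bird's zero-dose culture. A consistent, dose-related fall means that nanotube exposure reduces migration, and a rise means that it increases it.

1. Isolate the two cell populations on Percoll, and check purity and viability.
2. Split each bird's cells among the four doses, using freshly dispersed nanotubes and equal vehicle throughout. Culture for 6 h in low-attachment vessels so that the macrophages can be recovered.
3. Centrifuge every culture identically, including the zero dose, at roughly 300 × g for 5 to 10 min, and resuspend gently. Some nanotubes will remain with the pellet.
4. Recount, record viability, and load 200,000 live cells per insert in triplicate over the RPMI with BSA. Stagger loading so that each insert gets exactly 40 min at 37 °C.
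5. Wipe the upper membrane surface, fix in methanol and stain. Count the underside in the same preset fields on each coded insert, scoring macrophages and heterophils separately.

Could the spin itself damage or activate the cells enough to mislead you? It would have to affect migration substantially and differently across doses. A gentle spin is routine for leukocytes, and these cells have already been centrifuged during isolation. The controls receive the same handling, so any small effect becomes part of the shared baseline, and there is no reason to change that step.

For analysis, average the triplicates so that your sample size is six birds. Compare doses for each cell type with a repeated-measures or mixed model, and report percentages of control with confidence intervals. Fewer migrated cells with preserved viability indicates impaired movement, while a fall accompanied by cell death points to toxicity. Flat counts with narrow intervals mean that exposure has little effect on migration under these conditions.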